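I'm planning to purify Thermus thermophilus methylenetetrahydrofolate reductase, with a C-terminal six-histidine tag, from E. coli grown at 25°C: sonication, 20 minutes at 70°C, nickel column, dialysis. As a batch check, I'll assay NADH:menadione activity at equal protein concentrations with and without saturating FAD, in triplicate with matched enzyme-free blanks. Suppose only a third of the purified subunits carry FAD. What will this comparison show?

Only subunits carrying FAD can pass electrons from NADH to menadione. Without added cofactor, a third of the protein therefore contributes. If the remainder binds FAD and the sites turn over similarly, activity per milligram should roughly triple.

One possibility is that the histidine tag has produced subunits unable to fold or bind FAD. To erase the stimulation, it would have to disable most of the empty subunits. That is unlikely: the loaded subunits carry the same tag, and badly folded protein would largely precipitate at 70°C. Limited flavin supply during overexpression, together with losses during purification, explains partial loading more simply. A thermophilic protein can remain folded without its cofactor, so the heat step need not remove the empty form.

A more practical concern is the speed of loading. A rigid thermophilic apoprotein may take up FAD slowly at room temperature, so a saturating concentration added at the start of a short assay does not guarantee full occupancy. This would reduce the apparent stimulation and might give a rate that accelerates during the trace. Warm preincubation with FAD, extended until activity stops rising, addresses it, provided the unsupplemented sample receives the same warming.

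Free FAD also absorbs at 340 nm and can support a little nonenzymatic NADH oxidation. At modest final concentrations this should be small beside a threefold change, and blanks containing the same FAD account for it.

The comparison should show clearly higher activity with FAD, approaching threefold once loading is complete, with the unsupplemented rate about a third of the supplemented rate. It is a reasonable batch check for enzyme that can be reactivated. The ratio is only an approximate measure of occupancy, so a smaller increase should be compared with flavin content measured near 450 nm before the batch is judged well loaded.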